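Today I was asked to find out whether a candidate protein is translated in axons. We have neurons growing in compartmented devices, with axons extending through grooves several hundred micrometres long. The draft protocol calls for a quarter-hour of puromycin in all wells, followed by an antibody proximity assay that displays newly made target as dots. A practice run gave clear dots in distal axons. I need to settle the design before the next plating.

A dot tells me where labelled protein ended up. Labelling cell bodies alone can produce distant axonal signal this quickly, so I cannot rely on groove length and timing.

I need three matched treatments: puromycin on axons alone, on cell bodies alone, and on inhibitor-pretreated axons alone. The labelled compartment gets less medium, and I'll photograph both compartments. I'm looking for axon-only signal above inhibitor background with unlabelled somata. Evidence for crossover is narrow, so the soma-only treatment will show how much occurs with my target.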